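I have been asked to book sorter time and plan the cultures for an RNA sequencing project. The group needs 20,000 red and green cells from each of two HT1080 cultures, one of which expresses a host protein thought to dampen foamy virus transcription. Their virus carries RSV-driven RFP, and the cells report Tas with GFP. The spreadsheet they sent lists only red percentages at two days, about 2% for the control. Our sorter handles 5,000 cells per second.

These colors arise in separate steps. A cell turns red when the RSV cassette is expressed, but it turns green only once the weak internal promoter has supplied Tas. Silent or defective genomes can therefore give red alone, and I should expect something like a tenth of red cells to qualify.

My input is the desired yield divided by the red fraction and by the green share among reds. For the control, 20,000/(0.02 × 0.1) is ten million cells, or about 33 minutes before sorting losses. Guessing that half qualify would get me only a fifth of the material.

The host protein could depress the green share much more than the red count. If that share were 0.01, I would need 100 million cells and nearly six hours even with the red fraction unchanged.

My starting tenth has little evidence behind it across constructs and timings. Before booking, I will measure both fractions in a small, low-multiplicity infection of each culture, size the two sorts separately, and add an allowance for recovery.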